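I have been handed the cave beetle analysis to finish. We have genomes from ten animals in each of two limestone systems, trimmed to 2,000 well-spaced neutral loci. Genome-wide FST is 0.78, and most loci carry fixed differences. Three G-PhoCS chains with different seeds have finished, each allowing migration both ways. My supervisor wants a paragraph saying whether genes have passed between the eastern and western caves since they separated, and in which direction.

Can I take direction from these posteriors? That becomes doubtful when populations exchange more than about one effective migrant per generation. Repeated runs can then give different rates and even swap donor and recipient, probably because the populations are so close to a single gene pool that lineages hardly reveal their origin.

These beetles have an FST of 0.78 and fixed differences at most loci. They are nowhere near a single gene pool, and an eastern haplotype in a western animal should stand out. The ordinary reading is appropriate, so I will proceed as usual.

First, I will discard burn-in and inspect the traces and effective sample sizes for migration rates, population sizes and divergence time.

Second, I will undo any scaling applied to the printed output and convert each chain's samples to migrants per generation. For eastern genes entering the west, Nm = M(east to west) × θ(west) / 4, where M is the mutation-scaled migration rate and θ is the mutation-scaled population size. The reverse calculation uses M(west to east) and θ(east). With this much differentiation, I expect both values to fall well below 1.

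Third, I will put the three chains side by side as a routine convergence check. Provided they agree, I will report the median and 95% credible interval for each direction and list the individual runs in the supplement.

Fourth, I will assess asymmetry from the fraction of posterior samples in which one direction exceeds the other. If a rate piles up against zero, I will say that there is little evidence of migration that way.

Nothing here calls for a special simulation exercise or for withholding a well-supported direction. My paragraph will give both rates with their intervals and, if the posterior clearly favours one, name the cave system that has received more migrants.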